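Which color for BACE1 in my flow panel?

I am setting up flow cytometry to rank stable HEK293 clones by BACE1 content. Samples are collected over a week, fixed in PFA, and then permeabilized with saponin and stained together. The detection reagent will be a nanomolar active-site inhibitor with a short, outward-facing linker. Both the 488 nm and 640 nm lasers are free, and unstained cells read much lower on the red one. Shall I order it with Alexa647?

Best answer: Order Alexa488 instead. Panel design usually treats colors as swappable because antibodies dwarf their labels. Your inhibitor is about the same size as its label, so each color makes a different ligand, whichever way the linker faces. With BACE1, the sulfonated rhodamines Alexa488 and Alexa568 can give upwards of a hundredfold better potency than the cyanine Alexa647.

A cytometer only sees probe that survives your washes. A weak conjugate may label unfixed overexpressers and then give nothing after PFA, making good clones look negative.

Before screening, compare conjugate and parent in the same enzyme assay, with wells containing only probe to reveal optical interference. Split a known positive clone into fixed and unfixed tubes. Stain both with 100 to 300 nM probe for 15 minutes at room temperature, wash, and titrate for the best separation from cells preblocked with 2 µM unlabeled inhibitor. Include knockout cells too. If only the unfixed tube shifts, try staining before fixation.

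The preference comes from a single inhibitor scaffold, so let that pilot confirm it for yours.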